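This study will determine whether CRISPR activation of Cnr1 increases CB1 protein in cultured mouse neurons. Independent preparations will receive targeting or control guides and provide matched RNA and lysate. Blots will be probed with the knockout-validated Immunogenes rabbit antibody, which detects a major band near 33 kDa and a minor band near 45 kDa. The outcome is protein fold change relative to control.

Most analysts would first quantify the major band or the sum. Either can conceal activation, because knockout validation establishes only gene dependence. We expect the ~33 kDa signal to remain constant while the ~45 kDa signal increases roughly two- to fivefold.

The ~45 kDa band is therefore our prespecified endpoint. After establishing each band's linear range by dilution, we will normalize each to loading, divide by its own control mean, and report both. Because evidence across laboratories is mixed, a second antibody will be used to check the conclusion.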